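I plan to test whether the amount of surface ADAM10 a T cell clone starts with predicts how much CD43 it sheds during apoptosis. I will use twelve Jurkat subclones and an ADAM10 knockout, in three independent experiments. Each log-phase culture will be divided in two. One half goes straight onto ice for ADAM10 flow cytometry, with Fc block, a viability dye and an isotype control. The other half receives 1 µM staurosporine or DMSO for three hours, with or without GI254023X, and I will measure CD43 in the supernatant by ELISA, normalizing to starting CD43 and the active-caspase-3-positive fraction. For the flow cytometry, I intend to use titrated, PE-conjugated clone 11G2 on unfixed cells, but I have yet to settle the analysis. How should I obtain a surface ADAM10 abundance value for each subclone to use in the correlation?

The correlation needs a number that places twelve closely related subclones on a common scale, so relative fluorescence is enough. With directly conjugated 11G2 titrated to saturation, PE signal above background should be roughly proportional to accessible ADAM10 per cell.

Could that signal misrepresent what the cells start with? Apoptosis and GI254023X could both alter surface ADAM10, but the half I stain sees neither drug. Antibody-driven internalization should be slight on ice, and there is no fixation to damage the epitope. Leaky cells could expose intracellular ADAM10, but the viability dye removes them. Fc binding is unlikely on Jurkat cells and is blocked anyway. The antibody won't tell me how much of the enzyme is active, but my hypothesis is about amount.

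Background is the real choice. The isotype is a different protein with its own stickiness and PE labeling, whereas the knockout shows what 11G2 itself does on Jurkat cells lacking its target. That makes the knockout the better value to subtract, while the isotype will still reveal an unusually sticky subclone. Dividing by either would let a small, noisy denominator move every result. Percent positive would also serve poorly, since I expect all twelve to be almost entirely positive. Larger cells may carry more ADAM10, but that is still part of the amount they start with.

I'm confident the usual analysis is right here. I'll gate intact, single, live cells, take the median PE fluorescence in linear units, and subtract the median of the 11G2-stained knockout from the same experiment, using the same staining conditions and detector settings throughout. Then I'll average each subclone's three values and pair that with its mean shedding from the same cultures. That gives twelve points for the correlation, with the knockout serving only as the control.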